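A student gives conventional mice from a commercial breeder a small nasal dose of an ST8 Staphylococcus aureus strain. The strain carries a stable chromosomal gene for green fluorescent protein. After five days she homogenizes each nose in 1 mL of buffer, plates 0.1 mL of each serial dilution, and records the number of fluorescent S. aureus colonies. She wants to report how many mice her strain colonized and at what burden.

Question 1. When can positive cultures overstate colonization by an inoculated strain?

Answer. They can do so when mice already carry S. aureus that the assay cannot distinguish from the inoculum. Purchased mice may harbor ST8 residents, which may also exclude the newcomer. Species tests and multilocus sequence typing would then suggest success despite failure, so baseline screening and finer typing would be needed.

Question 2. Does that concern undermine this student's counts?

Answer. It does not. She counted colonies expressing green fluorescent protein, which natural residents lack. Each counted colony is therefore already identified as her strain, and a mouse carrying only residents would score negative. She needs no spa typing or genome comparison to attribute them.

Question 3. How should she calculate her results?

Answer. She should proceed as usual, dividing the number of mice with fluorescent colonies by the number inoculated. CFU per nose equals the fluorescent count times the dilution factor times ten, since she plated 0.1 mL from a 1 mL sample. With undiluted homogenate plated, her detection limit is 10 CFU per nose.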